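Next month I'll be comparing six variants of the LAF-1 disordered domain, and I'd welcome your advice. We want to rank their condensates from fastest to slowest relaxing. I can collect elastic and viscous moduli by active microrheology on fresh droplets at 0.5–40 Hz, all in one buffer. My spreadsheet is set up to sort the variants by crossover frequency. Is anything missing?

Fit each variant's moduli simultaneously with two Maxwell terms before sorting anything. Use G′ = Σηᵢτᵢω²/(1 + ω²τᵢ²) and G″ = Σηᵢω/(1 + ω²τᵢ²), with angular frequency ω, viscosities ηᵢ and times τᵢ.

In some condensates whose times differ fivefold or more, the crossover follows the faster mode, because that mode's viscosity exceeds around a quarter of the slower one's. A mutation that changed this balance could scramble your order.

Retain the inverse angular crossover where a one-term fit suffices. Rank the remaining variants by their slower time, and leave differences within its uncertainty as ties.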